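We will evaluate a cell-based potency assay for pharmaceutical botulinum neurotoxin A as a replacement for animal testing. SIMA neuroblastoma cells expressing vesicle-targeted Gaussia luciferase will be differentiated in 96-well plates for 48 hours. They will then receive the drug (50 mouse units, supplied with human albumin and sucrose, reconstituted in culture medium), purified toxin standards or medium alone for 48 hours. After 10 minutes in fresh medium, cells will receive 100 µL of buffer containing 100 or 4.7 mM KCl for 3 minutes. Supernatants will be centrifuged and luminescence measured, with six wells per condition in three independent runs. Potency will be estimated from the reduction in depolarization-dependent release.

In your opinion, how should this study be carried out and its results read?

Your luminescence reports active luciferase reaching the buffer in three minutes. Subtracting the 4.7 mM KCl signal from the 100 mM signal isolates depolarization-dependent release, which the toxin reduces by cleaving SNAP-25. Having fewer healthy cells, less stored reporter or an inhibited enzyme could also lower it.

The particular concern is that the drug contains albumin and sucrose that your standards may lack. What would a vial without active toxin do? Albumin is an ordinary component of culture media, and a few milligrams of sucrose in a millilitre adds only roughly 10 to 15 mOsm to about 300. Hypertonic stimulation of vesicle release generally takes hundreds of milliosmoles, so you would approach trouble only by reconstituting a vial in around a tenth of that volume. The fresh medium and subsequent buffer change also remove most additives before measurement, while SNAP-25 cleavage persists. I would therefore expect a toxin-free formulation to resemble medium alone, with little inflation of potency.

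The other consideration is whether your single dose falls on the informative part of the curve. Near either plateau, a twofold potency difference could barely change the signal, so estimating potency calls for a dilution series of the drug.

I would go ahead, running drug dilutions beside the standards on each plate, with comparable carrier protein and a reconstitution volume that keeps the medium near isotonic. Include an excipient-only control during validation, and check viability or luciferase in lysed cells. Express high-minus-low potassium release as a percentage of the medium control, and calculate relative potency from the horizontal shift between parallel curves, using a standard calibrated in mouse units. You should see dose-dependent suppression of evoked release with little change in basal release, and can read that as toxin activity. Replacing the animal test will then depend on showing agreement across batches, including deliberately weakened samples.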